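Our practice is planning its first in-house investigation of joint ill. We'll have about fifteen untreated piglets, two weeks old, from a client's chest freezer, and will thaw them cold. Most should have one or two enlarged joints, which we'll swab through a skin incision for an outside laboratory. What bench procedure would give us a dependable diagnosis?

Best answer. Build it around the fact that you have to breach a contaminated outside to sample the inside. A culture can't tell you where its colonies started, and a surface that looks well scorched probably still holds live organisms wherever it is creased or covered.

On your carcasses, that means hair and skin folds, perhaps with extra penetration after freezing. Rely on a burner alone and you'll get many reports of mixed flora. You might also blame Staphylococcus hyicus from the skin while missing a streptococcus in the joint.

Disinfect with 70% alcohol before you flame. Get the dirt off, apply the alcohol, wait for it to evaporate, and shift the bottle and wipes out of range. Give the site 2–4 seconds of flame, open it with a fresh sterile blade, and rub the synovium without touching the incision. Send swabs in Amies medium that day.

Support for this is limited, and roughly a third of cultures may still be mixed. So take each piglet's first swab from a normal-looking opposite joint, label it as a control, and read the swollen joints' results against it.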